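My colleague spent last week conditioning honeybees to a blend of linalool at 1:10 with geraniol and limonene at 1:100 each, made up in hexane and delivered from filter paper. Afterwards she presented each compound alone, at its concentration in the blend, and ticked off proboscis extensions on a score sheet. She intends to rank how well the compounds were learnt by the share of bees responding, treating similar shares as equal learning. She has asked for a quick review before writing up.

Proboscis extension has a ceiling: once a stimulus is strong enough to trigger it, a better memory cannot raise the score. Similar shares at training strength would thus leave her question open, and presenting everything at 1:100 would probably do no better.

She should repeat the experiment with all three compounds also at 1:1000, where a weak memory is less likely to suffice. With 30 or more fresh bees, she should test each compound unrewarded at 1:1000, 1:100 and 1:10, in that sequence, randomising compounds within each step. Briefly rewarded blend trials between tests will limit extinction. Bees that stop answering the blend should be excluded and counted.

Another group must show that each compound can be learnt and told apart at 1:1000, or a detection failure could pass for poor learning. After Cochran's Q, she can compare each stimulus with the blend by McNemar's test at 0.0056, showing proportions alongside.

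Support for this exact dilution is narrow, so she should pilot it and dilute further if all three compounds still match the blend.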